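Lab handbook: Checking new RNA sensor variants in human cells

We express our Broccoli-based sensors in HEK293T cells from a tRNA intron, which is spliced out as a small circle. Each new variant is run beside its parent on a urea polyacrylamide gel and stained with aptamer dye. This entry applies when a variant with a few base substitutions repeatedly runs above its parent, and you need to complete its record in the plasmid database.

These RNAs are circles, which can stay partly folded in urea, so band height does not establish length.

1. Record "slower migration, cause undetermined." Do not suggest altered cleavage, because substitutions can slow a correctly spliced circle.
2. Reverse transcribe both RNAs, amplify with divergent primers, and sequence the junctions. Alignment to each precursor reveals any gained or lost bases.
3. Sequence doublet bands separately, because two bands may share one junction.
4. If junctions match, record "no splice site change detected." List conformation or modification as leading explanations, marked unproven because sequencing establishes neither.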